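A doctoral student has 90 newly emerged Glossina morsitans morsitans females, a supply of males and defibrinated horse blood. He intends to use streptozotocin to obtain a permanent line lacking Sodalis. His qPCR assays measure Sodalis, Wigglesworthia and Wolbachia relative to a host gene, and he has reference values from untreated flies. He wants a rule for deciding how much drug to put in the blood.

Start with how founders are produced. Each female bears at most one larva per cycle. If cycle i has Nᵢ surviving mothers, bᵢ larvae per mother and a fraction cᵢ that become cleared adults, the founder total is F = Σ Nᵢbᵢcᵢ.

Raising the dose aims to increase c, on the assumption that healthy Wigglesworthia protects b. However, 2.5–20 µg/ml causes ovarian atrophy with that symbiont's density unchanged. Every term after the first becomes zero, so F cannot exceed 90, however good the qPCR looks. Discarding the first pupae would make F zero.

The dose must therefore keep the later terms alive. Giving 0.5 µg/ml at every feed, about every 48 hours from emergence, sustains b while still producing cleared young.

He should use that schedule and measure both factors, since the exact toxicity threshold is unknown. He obtains b from larval counts alongside untreated controls through at least two cycles, and c from emergence records and offspring qPCR and culture. Cleared cohorts that retain both other symbionts can then be intercrossed without the drug.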